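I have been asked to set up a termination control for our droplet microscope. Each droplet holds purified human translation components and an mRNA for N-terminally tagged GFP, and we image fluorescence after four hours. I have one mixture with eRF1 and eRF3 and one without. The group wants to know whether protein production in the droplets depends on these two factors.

I should break both emulsions and compare product sizes on an anti-tag blot. Given hours without release factors, ribosomes can apparently accept a mismatched tRNA at the stop codon and keep going. Extended GFP may still glow, so nearly equal brightness could hide real dependence. I will look for larger bands in the omission sample and digest an aliquot with RNase A. A surviving shift suggests extra protein, while a vanishing one indicates attached tRNA. Findings differ between labs, so I need to see whether our droplets behave this way.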